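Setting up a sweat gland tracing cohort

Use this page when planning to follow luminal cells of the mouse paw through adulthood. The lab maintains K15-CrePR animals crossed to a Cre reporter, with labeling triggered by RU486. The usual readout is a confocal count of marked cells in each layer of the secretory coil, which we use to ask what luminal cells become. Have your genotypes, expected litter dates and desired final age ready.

1. Induce pups daily from postnatal day 5 to 9, when K15 appears luminal-selective. Waiting for mature glands also labels myoepithelial cells, even with two days of treatment, and can falsely suggest bipotency.
2. Verify selectivity at day 22 using K18 and p63, since other groups' results are mixed. Myoepithelial cells should make up almost none of the marked coil cells, and luminal labeling should clearly surpass vehicle controls.
3. Reach the final age by waiting, because redosing could mark both layers.
4. Collect age-matched vehicle mice too, because leak can mimic a fate change.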